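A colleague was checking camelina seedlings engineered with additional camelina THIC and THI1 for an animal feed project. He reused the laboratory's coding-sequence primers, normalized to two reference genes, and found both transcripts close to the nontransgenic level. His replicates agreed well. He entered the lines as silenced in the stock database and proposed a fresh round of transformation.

The entry should read, "Transgenes possibly active and thiamin possibly much elevated, pending measurement." His assay pools introduced and endogenous transcripts. Arabidopsis with both additions can look just like this while holding upwards of ten times the usual free thiamin, apparently because endogenous THIC and even riboswitch-free THI1 decline.

Camelina may differ, so he should test it. Before transforming again, he needs qPCR specific to each introduced transcript, a nontransgenic negative control, and separate LC–MS/MS values for thiamin, thiamin monophosphate and thiamin pyrophosphate. Seed intended for feed needs its own measurements.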